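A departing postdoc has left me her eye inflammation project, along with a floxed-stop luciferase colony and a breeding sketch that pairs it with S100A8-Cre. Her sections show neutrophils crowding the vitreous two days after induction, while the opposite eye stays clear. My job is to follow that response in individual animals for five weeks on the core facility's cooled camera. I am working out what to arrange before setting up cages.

The cross has to change to LysM-Cre before anything else. Her sections prove that the cells arrive, but abundance says little about whether a camera can pick them out of a glowing head. In S100A8-Cre animals, an inflamed globe can shine once dissected yet be indistinguishable from its partner in life. Skin expression is a plausible, unproven reason. LysM also marks other myeloid cells, a price I will pay for a visible eye, and I can count neutrophils by cytometry.

Next comes the score. Background can shift severalfold between visits, so fold change from day zero could flatter the response. At every visit I will subtract the opposite eye's flux from the induced eye's and divide by flux from the fur between the ears. Luciferin timing, pupil dilation and shielding of the ears and snout will stay fixed.

Little evidence backs this ranking of lines, so the first litters are for checking it. I will expand the colony only when eyes with tomography-confirmed uveitis score above baseline and shams, and the curve agrees with cytometry.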